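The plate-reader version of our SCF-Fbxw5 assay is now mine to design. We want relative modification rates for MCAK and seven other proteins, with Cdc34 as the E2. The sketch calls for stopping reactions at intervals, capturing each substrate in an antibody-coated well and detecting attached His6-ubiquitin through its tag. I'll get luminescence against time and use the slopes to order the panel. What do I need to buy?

Untagged ubiquitin goes first on the order. His6-ubiquitin slows MCAK modification by this ligase, and a plate reader will faithfully report that slow reaction as a poor substrate. I'll use 75 µM untagged and detect the captured products with an anti-ubiquitin antibody, checking the readout against substrate blots. Slopes will come from the early, rising part of each curve, after subtracting no-ligase wells.

If detection really needs a tag, Flag-ubiquitin at 75 µM works well for MCAK with Cdc34. I'd have to compare it with untagged on the other seven before trusting their slopes.

Can I guarantee that the change solves things? Not across the panel. Untagged ubiquitin does make MCAK modification much faster, but whether the others gain anything is unsettled. The His6 effect may depend on the substrate, or it may come from a generally less active construct or batch. In either case, leaving that reagent out removes it as a source of bias. I'm building the plate assay around untagged ubiquitin.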